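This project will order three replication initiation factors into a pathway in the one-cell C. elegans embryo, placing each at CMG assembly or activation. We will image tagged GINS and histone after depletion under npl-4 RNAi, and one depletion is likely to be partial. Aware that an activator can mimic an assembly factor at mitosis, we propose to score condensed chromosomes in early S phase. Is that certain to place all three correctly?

No, although it is the best first choice. SLD-2 acts once GINS and CDC-45 have been recruited, and its depletion delays decondensation with GINS on the chromosomes, yet can leave little CMG at mitosis. Early scoring catches that pattern, but may not sort unfamiliar factors as cleanly, especially where a partial assembly defect lets some GINS bind.

We will therefore track individual embryos from meiosis II to first mitosis and measure the extent of each depletion. The readout must first distinguish our references, which are npl-4 RNAi alone, added DNSN-1 depletion for assembly, and added SLD-2 depletion for activation. Weakened DNSN-1 RNAi will show how a partial assembly defect looks.

Where GINS binds early and then disappears, mitotic scores will be discarded. Late decondensation with lasting GINS will count towards activation, subject to bound CDC-45 and reduced early EdU incorporation. Late decondensation without GINS will count towards assembly, provided licensing is normal.

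Any factor that cannot be distinguished from the partial assembly reference will be left unplaced in the pathway.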